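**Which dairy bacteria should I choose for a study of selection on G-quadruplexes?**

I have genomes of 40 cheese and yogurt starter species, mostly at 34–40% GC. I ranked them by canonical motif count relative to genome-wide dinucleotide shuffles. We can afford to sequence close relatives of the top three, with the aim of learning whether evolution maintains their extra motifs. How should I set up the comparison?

**Best answer**

Rerank your species against shuffles confined to 1-kb windows before paying for sequencing. At low GC, apparent extra motifs often reflect guanine-rich surroundings extending a kilobase or beyond. Genome-wide shuffling removes that background, so your top three may simply be the patchiest genomes.

Preserve dinucleotides within each window, concatenate the windows in order, and scan both strands of 1,000 replicates. Rank by log2((observed + 0.5)/(null mean + 0.5)), with p = (1 + replicates having at least the real count)/1,001. Favor species whose excess also survives counting repeated motif sequences once. Try 200-bp windows to see how much scale matters, though these can swallow real signal. Many candidates may disappear, which does not prove their motifs useless.

Even a surviving excess does not demonstrate selection. Align orthologous regions from the relatives and ask whether guanine runs within motifs remain intact more often than other guanine runs in the same regions. Shared motifs alone are insufficient, because relatives can share them without preferentially retaining them.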